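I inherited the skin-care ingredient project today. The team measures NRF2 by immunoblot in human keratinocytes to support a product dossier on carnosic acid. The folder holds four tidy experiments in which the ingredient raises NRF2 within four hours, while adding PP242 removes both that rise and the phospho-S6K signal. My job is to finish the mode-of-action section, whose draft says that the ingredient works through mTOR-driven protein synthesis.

What ties this to mTOR? I have just one compound. The phospho-S6K loss shows that it reached mTORC1, but something else it hits could explain NRF2. Rapid NRF2 turnover doesn't close that gap. In HEK293T cells, induction can fail under PP242 yet persist under Torin1, rapamycin or starvation, which suggests an off-target action. The evidence is slim and labs disagree, so I need to check keratinocytes themselves.

Above all, I need Torin1, an unrelated active-site inhibitor. I'll start at 250 nM and match it to PP242 on phospho-S6K and phospho-4E-BP1. Vehicle, 50 nM rapamycin and medium lacking serum and amino acids will run alongside, all with and without carnosic acid at the same oxygen level. I'll subtract each unstimulated, loading-normalized NRF2 value from its stimulated partner and test those gains against vehicle's.

If Torin1 also removes the gain, I'll request genetic confirmation. If PP242 stands alone, I'll call it probably off-target. Synthesis experiments can wait, and today's draft will say that PP242 prevented induction, perhaps independently of mTOR.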